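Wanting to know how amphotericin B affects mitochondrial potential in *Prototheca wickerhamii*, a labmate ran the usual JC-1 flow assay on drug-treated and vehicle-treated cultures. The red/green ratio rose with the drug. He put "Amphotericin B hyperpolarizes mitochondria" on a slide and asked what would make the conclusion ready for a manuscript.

Most people would first add replicates, but those only show that the shift repeats. Limited evidence indicates that even the depolarizer CCCP can raise this ratio in *P. wickerhamii*. He should stain CCCP, vehicle and drug samples together, then divide CCCP's background-corrected ratio by the vehicle's. A value clearly below 1 tentatively supports his reading, subject to confirmation with another uncoupler-validated probe. With any other result, or no control, he can claim neither hyperpolarization nor depolarization. His slide should currently say, "The ratio increased in an unvalidated assay that can behave paradoxically in this species."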